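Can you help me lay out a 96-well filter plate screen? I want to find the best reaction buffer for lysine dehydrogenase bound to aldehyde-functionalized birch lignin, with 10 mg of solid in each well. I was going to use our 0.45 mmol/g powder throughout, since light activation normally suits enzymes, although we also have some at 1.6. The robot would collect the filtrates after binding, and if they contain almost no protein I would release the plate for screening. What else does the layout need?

Change the powder before you fill any wells. With this enzyme, lightly functionalized lignin yields only about a thirtieth of the activity of heavily functionalized lignin, while leaving just as little protein in the filtrate. Your robot would release a plate of barely active wells.

Take the 1.6 mmol/g powder and coat it in bulk with polyethyleneimine, for two to three times more activity still. One gram covers a plate. Mix it with 10 mL branched 60 kDa polymer (10 mg/mL in 100 mM bicarbonate, pH 10) for 16 h, filter, reduce in 10 mL sodium borohydride (1 mg/mL) for 1 h, and wash. Give each 10 mg portion 100 µL enzyme (0.5 mg/mL in 10 mM phosphate, pH 8) for 1 h at 25 °C, then rinse.

Reserve wells for enzyme-free solid and for a free-enzyme reference. Incubate with lysine and NAD+ for a fixed time, filter into a reading plate and measure NADH at 340 nm. Release each plate of coated 1.6 mmol/g lignin on the blank-corrected activity of its washed solid relative to the enzyme offered.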